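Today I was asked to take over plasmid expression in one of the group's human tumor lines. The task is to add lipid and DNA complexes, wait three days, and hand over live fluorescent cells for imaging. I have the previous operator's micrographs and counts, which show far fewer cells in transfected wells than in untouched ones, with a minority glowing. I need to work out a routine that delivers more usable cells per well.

My first instinct is to adjust the lipid ratio, but the missing cells may be the bigger opportunity. Lipofection can kill half or more of a sensitive culture, often largely through caspase-dependent apoptosis. Using less lipid may sacrifice delivery, and kinder medium doesn't directly block that pathway. A pan-caspase inhibitor does, and it can raise the expressing fraction as well.

I'll first confirm that nobody is imaging apoptosis or another process requiring caspases. Then my sequence will be as follows.

1. I'll dissolve Q-VD-OPh at 50 mM in DMSO. Z-VAD-FMK is an alternative if we can't get it.
2. I'll bring the complete medium to 100 µM, 20 minutes before transfecting. The volume needed is target concentration × well volume ÷ stock concentration, or 0.1 mM × 500 µL ÷ 50 mM = 1 µL. That makes 0.2% DMSO.
3. I'll drop the complexes straight into that medium.
4. I'll maintain the drug for 48 hours, even through medium changes. Starting early and leaving it on are the parts I most need to get right.
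5. At 48 hours, I'll wash twice and switch to normal medium for the last day. The gain should persist over that interval.

The method has little validation across lines, and 100 µM may be more than I need. My first plate will therefore carry triplicates of 100, 30 and 10 µM, solvent-matched transfections, and untransfected cells.

At harvest, I'll combine each supernatant with its attached cells and read dye exclusion and fluorescence. My score is the total count multiplied by the proportion alive and by the proportion of living cells that glow. A blot showing less cleaved PARP would confirm the block. I'll settle on the smallest dose giving the full benefit.

At handover, I'll mention that the survivors may still be stressed, which matters for signaling measurements, and that benefits for long-term growth are unproven.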